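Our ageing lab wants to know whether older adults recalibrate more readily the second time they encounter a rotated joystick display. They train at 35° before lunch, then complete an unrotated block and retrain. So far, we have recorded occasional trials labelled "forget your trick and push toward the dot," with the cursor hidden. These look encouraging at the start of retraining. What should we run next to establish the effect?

That apparent advantage could be remembered aiming, which surges early in retraining and can persist despite your instruction.

Remove the need to switch. In both sessions, fix the cursor's path 15° off target, explain that its direction is uncontrollable, and have everyone push straight toward the dot. Compare the resulting drift, backed by about ten closing cycles without feedback.

Between sessions, reverse this clamp until movements return to baseline, then restore true feedback. Since washout feedback dampens later adaptation, interpret any reduction against older adults adapting for the first time after matched unrotated practice.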